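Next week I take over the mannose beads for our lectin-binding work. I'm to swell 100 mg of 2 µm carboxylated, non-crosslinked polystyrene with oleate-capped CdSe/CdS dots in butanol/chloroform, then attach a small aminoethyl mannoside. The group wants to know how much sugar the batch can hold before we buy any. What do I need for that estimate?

My first instinct is to borrow the capacity of the unloaded stock, but that would put me about three times too high. With this loading, dots accumulate at the surface and some two-thirds of the small-amine coupling goes. Titrating the product would hide the loss, because the carboxyl total rises, ending near ten times what will couple. Perhaps the dots cover sites while their oleate adds acid, but that is conjecture, and my estimate doesn't depend on it.

What matters most is that I sample after loading and count something that really attaches. N-APPA does that through its amine, and its pyridyl disulfide lets me release a signal into clear liquid.

On the first day, I'll take 5 mg of loaded beads and activate them in MES, pH 5, with excess EDC/sulfo-NHS for an hour. They then go into phosphate, pH 8, with 0.2 µmol N-APPA until morning. That is 200 nmol over 5 mg, so I could never see more than 40 nmol/mg. I'll set up a parallel tube with 0.4 µmol to check saturation, and go higher if it reads more.

On the second day, I'll wash thoroughly, since leftover reporter would count as bound. Then I'll add 1.0 mL of 4 mM TCEP, wait 45 minutes, centrifuge, and measure 2-thiopyridone in the supernatant at 343 nm against the TCEP solution.

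The extinction coefficient is 8,000 M⁻¹cm⁻¹. If I were to read 0.40 in a 1 cm cell, that would mean 50 µM, or 50 nmol in the tube, or 10 nmol/mg. The remaining 90 mg would then offer 0.9 µmol of sites.

So I'll load the batch first, spend 10 mg on the assay, and order enough mannoside for an excess over the sites I measure.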